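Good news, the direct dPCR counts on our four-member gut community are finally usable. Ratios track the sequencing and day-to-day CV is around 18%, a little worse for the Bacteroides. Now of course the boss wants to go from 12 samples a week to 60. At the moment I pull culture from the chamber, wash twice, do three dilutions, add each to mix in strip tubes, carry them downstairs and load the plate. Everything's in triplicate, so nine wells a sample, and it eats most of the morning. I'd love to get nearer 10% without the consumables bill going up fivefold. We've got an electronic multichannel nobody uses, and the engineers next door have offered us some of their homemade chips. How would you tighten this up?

I'd move to 96-well plates with the multichannel and run one dilution in duplicate. That takes 120 wells a week against your current 108.

1. Choose the dilution from your existing data, aiming for at least a few hundred positives for the rarest member without saturating the commonest. Rerun the occasional miss.
2. Test replacing the washes with a direct dilution of at least 1:100. Pellet losses are a likely source of scatter, especially for Bacteroides. Keep one wash if medium inhibits or free DNA inflates counts.
3. Dilute with transfers of at least 10 µL and programmed mixing, resuspending just before each transfer.
4. Make one master mix, carry sealed plates downstairs and add cells just before loading, since the mix can lyse fragile cells. This only shortens the exposure, so compare counts after 2, 10 and 30 minutes in mix.
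5. Include a blank and a single-use frozen reference aliquot on every plate to track drift.

Before switching, run a dozen samples both ways on three days, with duplicates diluted independently. Disagreeing duplicates point to pipetting or low counts, while whole-day shifts point to handling or the run. If you stay near 18%, try freezing aliquots and lysing them in one batch, though you'll then count genome copies rather than cells.

I'd pass on the homemade chips for now, because uncertain partition volumes would add variation and mean revalidating. Your strains may well tolerate the mix, but if counts shift quickly in it, ask whether their chips can load cells first, then mix, then oil, so each cell is confined before it lyses.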